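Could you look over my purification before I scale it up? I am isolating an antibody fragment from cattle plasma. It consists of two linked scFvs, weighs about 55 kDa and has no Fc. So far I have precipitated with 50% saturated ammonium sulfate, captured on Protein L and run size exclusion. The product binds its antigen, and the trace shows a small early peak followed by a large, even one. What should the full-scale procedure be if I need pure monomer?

Protein L eluates from cattle plasma can contain bovine IgG, even though the resin is described as not binding it. They can also hold albumin–product complexes and kappa chains that share the monomer's elution position, so your even peak cannot establish purity.

Keep your precipitation and capture, then neutralize and exchange into PBS at pH 7.2. The main change is to add a Protein G column and collect what runs through. Your fragment lacks an Fc, so it should pass while most IgG sticks. Check its recovery, and use an IgG ELISA to calculate removal as 1 − (mass after / mass before).

Next, run Superdex 200 and silver-stain about 500 ng per fraction on nonreducing 8% gels. Look just beneath your product for a 50 kDa band that drops to about 25 kDa when reduced, which suggests paired light chains. Blot for product and albumin as well. Pool only the cleanest monomer, avoiding the dimer shoulder.

Should kappa chains remain, include an antigen-negative assay control. Experience here rests on one construct, so try an aliquot first.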